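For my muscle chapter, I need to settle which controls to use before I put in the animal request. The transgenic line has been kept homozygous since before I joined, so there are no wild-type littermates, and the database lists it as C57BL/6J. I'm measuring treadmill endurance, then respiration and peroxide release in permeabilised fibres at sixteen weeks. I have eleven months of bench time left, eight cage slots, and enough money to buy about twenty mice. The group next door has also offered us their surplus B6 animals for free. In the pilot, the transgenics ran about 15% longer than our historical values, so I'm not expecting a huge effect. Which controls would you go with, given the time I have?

I'd breed littermate controls, starting now, because background or rearing alone could explain a 15% endurance difference. It should take about nine months.

1. Send transgenic DNA for a substrain SNP panel and Nnt genotyping this week. True 6J mice lack functional Nnt while 6N mice have it, which directly affects peroxide handling, and database labels can be wrong.
2. Cross your homozygotes to bought mice of the closest substrain.
3. At about month three, intercross the offspring in four trios. Roughly 100 pups gives 25 homozygotes and 25 wild types across both sexes.
4. Genotype before weaning, keep about twelve per genotype balanced for sex, and retire breeders to free cages. Validate a copy-number qPCR beforehand, since ordinary transgene PCR won't identify homozygotes.
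5. Test blind at sixteen weeks, running both genotypes each day and matching for Nnt if it segregates.

If the cages won't stretch and the panel shows a clean substrain, buy twelve to fifteen matched controls and house them in your room for at least a month. State in the chapter that drift and rearing remain confounded. Keep money back for this fallback and decide by month five.

Use the free mice for treadmill and fibre practice, since "B6" doesn't tell you their substrain.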